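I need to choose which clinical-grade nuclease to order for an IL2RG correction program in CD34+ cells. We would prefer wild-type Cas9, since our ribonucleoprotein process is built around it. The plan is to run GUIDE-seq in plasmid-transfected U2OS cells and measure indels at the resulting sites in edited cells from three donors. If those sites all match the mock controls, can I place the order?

Add computationally predicted sites to the donor-cell sequencing before you commit to an enzyme. Every U2OS hit can be at background in CD34+ cells while wild-type Cas9 edits a few sites that only a homology search finds, at frequencies below 1%. Your present panel could therefore lead you to buy the wrong nuclease.

Run COSMID, allowing up to three mismatches in the 19 bases nearest the PAM. Expect dozens of candidates, and merge them all with the GUIDE-seq hits, including any that are unedited in U2OS. Sequence that panel in replicate in CD34+ cells from your intended process, deeply enough to see indels well below 1%. Count a site as edited when it reproducibly exceeds the mock from the same donor.

If none does, order wild-type Cas9 and record the sites and detection limit behind that choice. If any does, switch to high-fidelity Cas9 and resequence the panel. Order that enzyme once the sites are at background and you have confirmed acceptable viability, on-target indels and template integration.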